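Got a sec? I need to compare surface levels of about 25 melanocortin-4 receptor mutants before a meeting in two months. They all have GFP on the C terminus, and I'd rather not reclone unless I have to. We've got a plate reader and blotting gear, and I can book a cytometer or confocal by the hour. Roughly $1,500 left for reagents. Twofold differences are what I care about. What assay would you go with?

I'd use flow cytometry on live cells, with an antibody against MC4R's extracellular N terminus and a far-red secondary. The antibody reports surface receptor while your GFP reports total in the same cell, so there's no recloning, and twofold differences are comfortably measurable. The catch is that MC4R antibodies vary in quality, so spend week one testing one on wild type, GFP-only cells and, if you have one, a known retained mutant. I'd want wild type at least five times above background. Any mutation within the epitope will need another readout.

Transfect HEK293 cells in 24-well plates with about 250 ng per well, and lift them at 24 to 48 hours with EDTA, since trypsin can clip the epitope. Stain on ice for 45 minutes in PBS with 1% BSA, starting around 5 µg/mL primary. Wash, add Alexa Fluor 647 secondary at 1:500 for 30 minutes, then wash again and add DAPI to exclude dead cells. Collect 10,000 GFP-positive cells and compare background-subtracted medians within the same moderate GFP window, as a percentage of wild type. Report overall GFP too, so you can tell poor expression from retention.

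Staining in a 96-well plate lets you run the whole panel at once, and three independent transfections should take about three weeks. Allow roughly $650 for antibodies and $400 for cytometer time, depending on your rates.

If the antibody fails, try fluorescent NDP-MSH on ice with the same constructs, provided you can get it affordably, though a low signal could also mean impaired binding. If neither works by week two, add an N-terminal HA tag and use the same protocol with anti-HA. One primer pair should serve nearly all the mutants, but allow two to three weeks and price the sequencing before buying ligand, as you probably can't afford both. I'd save the confocal for pictures of your most interesting mutants, and biotinylation for confirming a few, since both are laborious across 25.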